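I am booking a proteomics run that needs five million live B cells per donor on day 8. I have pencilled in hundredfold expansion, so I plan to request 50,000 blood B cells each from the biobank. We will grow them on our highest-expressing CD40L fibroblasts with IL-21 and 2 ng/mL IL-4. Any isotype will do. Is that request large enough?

Fix the medium before ordering: drop IL-4 and use about 10 ng/mL IL-21 alone. Even 1 ng/mL IL-4 can reduce survival and yield, particularly on high-CD40L feeders, so your recipe could leave you well short. Hundredfold growth is nearer a best case without it. Only a need for IgE would justify IL-4 here, and then you should use plenty of low-expressing feeders.

Donor variation is poorly known, so pilot several donors with and without IL-4. Divide five million by the chosen recipe's lowest fold expansion, then add a reserve.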